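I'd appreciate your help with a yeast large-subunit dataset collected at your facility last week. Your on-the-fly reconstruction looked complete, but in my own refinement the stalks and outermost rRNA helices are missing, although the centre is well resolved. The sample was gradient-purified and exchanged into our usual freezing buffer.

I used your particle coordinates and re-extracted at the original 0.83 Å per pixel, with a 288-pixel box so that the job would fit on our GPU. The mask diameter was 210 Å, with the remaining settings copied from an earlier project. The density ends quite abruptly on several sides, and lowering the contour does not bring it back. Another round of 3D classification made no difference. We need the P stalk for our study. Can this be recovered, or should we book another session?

This is very likely recoverable from your existing data. Your box is only 239 Å across and the mask 210 Å, whereas the yeast 60S spans roughly 250 to 300 Å with its protrusions. You are cutting off the periphery, which explains the abrupt edges.

Re-extract with recentring in a 512-pixel box (425 Å), downsampled to 256 pixels. That needs less GPU memory than your current job and gives 1.66 Å per pixel, with a Nyquist limit of 3.3 Å. Use a mask diameter of about 340 Å and our on-the-fly map as the reference, rescaled and low-pass filtered to 40 Å. Remove any solvent mask inherited from the earlier project. A test with 20,000 particles should show the outer helices returning. If the full run reaches Nyquist, downsample less, to 384 pixels.

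The P stalk may still fade gradually because it is mobile. In that case, put a generous soft mask around it and its base, classify without alignment into four to six classes, and locally refine the best. Start from the particles you had before classifying with the small mask. Expect the base and part of uL10 to resolve much better than P1/P2.

If even uL10 remains absent, check for stalk proteins by immunoblot or mass spectrometry before booking again, since high-salt washes can deplete them.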